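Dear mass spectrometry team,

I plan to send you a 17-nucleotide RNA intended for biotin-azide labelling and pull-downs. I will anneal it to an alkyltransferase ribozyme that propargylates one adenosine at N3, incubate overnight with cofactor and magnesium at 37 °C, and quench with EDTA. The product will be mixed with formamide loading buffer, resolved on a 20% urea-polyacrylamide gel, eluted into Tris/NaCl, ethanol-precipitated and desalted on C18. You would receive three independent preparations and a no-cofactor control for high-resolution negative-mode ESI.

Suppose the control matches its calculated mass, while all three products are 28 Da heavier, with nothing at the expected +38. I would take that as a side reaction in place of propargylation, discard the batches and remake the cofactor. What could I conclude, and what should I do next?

An intact mass tells me the net composition of the RNA when it reaches the instrument, including anything that happened after the ribozyme acted. I therefore need to ask whether a propargylated product could end up at +28 with its alkyne still attached.

Alkylation at N3 makes adenosine prone to hydrolysis. Water can attack C2 and open the six-membered ring, adding 18 Da, and subsequent loss of the formyl group removes 28 Da. Starting from propargylation, that gives 38 plus 18 minus 28, or exactly the observed +28. Overnight incubation at 37 °C, followed by gel purification and elution, offers plausible time for this to finish. The propargyl group would survive, so the RNA could still react with biotin-azide.

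What could give +28 without any propargyl transfer? Formylation from formamide is conceivable, but the control meets the same loading buffer and is unchanged. Urea carbamylation would add 43, sodium and potassium would add 22 and 38, and depurination would lower the mass. Ethylation or double methylation through a faulty cofactor would fit, and three preparations sharing that cofactor would not exclude it. However, that requires an impurity to replace propargyl transfer completely, which seems less likely.

Accurate mass offers only partial help. The ring-opened product has a net gain of C2H4, or 28.031 Da, against 27.995 for formylation, a gap of roughly seven parts per million on this RNA. Ethylation and double methylation have exactly the same formula as the ring-opened product, so a test for the alkyne is more decisive.

I think propargylation followed by ring opening and deformylation is the most likely reading, though unproven, and discarding the batches risks wasting usable material. I would keep them and click one aliquot with biotin-azide alongside the no-cofactor control, then measure both masses again. If the +28 species gains the full mass of the azide, proceed to the pull-downs without remaking the cofactor.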